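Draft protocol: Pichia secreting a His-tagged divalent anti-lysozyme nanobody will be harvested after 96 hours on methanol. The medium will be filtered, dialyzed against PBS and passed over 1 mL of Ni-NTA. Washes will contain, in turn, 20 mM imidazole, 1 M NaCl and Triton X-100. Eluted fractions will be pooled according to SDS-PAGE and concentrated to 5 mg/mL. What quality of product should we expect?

Comments: Three washes look thorough, but their success is judged by a method that reveals just one class of contaminant. Substances of other kinds can adhere to the product, be collected and concentrated with it, and never appear in the record.

In this culture, the likely one is a yellow pigment. It probably binds the nanobody through several forces together, and it resists all three of your washes. Expect an excellent gel, quite possibly from a yellow solution whose cleanliness you would overstate.

The detergent needs to be lauryldimethylamine N-oxide (LDAO), which decolorizes nanobodies of this type with no noticeable loss. Its advantage over Triton is known from experience and couldn't have been guessed. Revise as follows, using 20 mM Tris, 150 mM NaCl, pH 8.0 throughout, and rehearse on a small scale beside a portion given no LDAO.

1. Wash the loaded resin with 20 column volumes of buffer containing 20 mM imidazole.
2. Release the pigment with 20 volumes containing 1% LDAO, saving this wash to check for protein.
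3. Clear the detergent with 30 volumes of buffer alone.
4. Elute with 300 mM imidazole.
5. Compare lysozyme binding in the two eluates, and scan them at matched concentrations against elution buffer. Require retained binding and no detectable absorbance at 350–500 nm after LDAO.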